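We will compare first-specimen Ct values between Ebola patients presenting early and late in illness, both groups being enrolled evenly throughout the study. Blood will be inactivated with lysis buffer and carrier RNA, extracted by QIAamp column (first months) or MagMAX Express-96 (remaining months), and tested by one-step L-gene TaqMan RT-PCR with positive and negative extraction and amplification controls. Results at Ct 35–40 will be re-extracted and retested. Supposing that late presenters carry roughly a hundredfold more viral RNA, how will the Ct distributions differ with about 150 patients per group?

Let's start by converting RNA into cycles. Each efficient cycle doubles the product, so a hundredfold difference is about 6.6 cycles, or about 7.2 at 90% efficiency. More template means an earlier threshold crossing.

Now we should consider the change of extraction method. Columns and magnetic beads can recover different amounts of RNA, and a twofold or fourfold difference would move Ct by one or two cycles. That would bias our comparison if one group were mostly extracted by one method. But we enrol both groups evenly throughout, so each gets the same mix. Any offset broadens both distributions a little and leaves their separation essentially intact.

Next we look at the weak end of the assay. Very early patients can have too little RNA to detect, and losing them would pull the early group's mean Ct down and narrow the gap. To erase much of seven cycles, though, we would have to lose a large share of that group. Most symptomatic patients are well within range, and retesting at Ct 35–40 helps confirm the borderline positives, so we expect only modest trimming of that tail.

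We should therefore see the late presenters' distribution shifted about 6.5 to 7 cycles lower, for example centred near 21 if early presenters centre near 28. Assuming a rough between-patient standard deviation of four to five cycles, the distributions will overlap, but 150 patients per group gives a 95% interval of about one cycle either side of the difference. The shift should be unmistakable.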